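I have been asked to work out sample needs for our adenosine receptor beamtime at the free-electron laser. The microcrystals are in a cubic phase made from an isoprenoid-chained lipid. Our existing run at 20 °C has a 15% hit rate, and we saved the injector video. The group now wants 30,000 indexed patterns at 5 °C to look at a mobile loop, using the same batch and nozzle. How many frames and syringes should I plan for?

I could copy the warm budget, but that assumes the nozzle sets the stream width. Cold cubic phase can stiffen, extrude wider and pile into lumps under pulses that would snap a warm stream off. The beam then crosses more crystals, so hits might roughly double.

First I need to confirm that our mixture stays cubic at 5 °C. Some isoprenoid lipids do down to about 0 °C, whereas monoolein can crystallize below about 17 °C. If ours crystallizes, this reasoning is void.

My key measurement is the width at the interaction point with the beam on, since a bench test understates the widening. Lumps fluctuate, so I will average dozens of readings per temperature and divide cold by warm to get r.

For randomly dispersed crystals, our hit fraction H gives λ = −ln(1 − H) = 0.163 crystals per shot. The cold hit fraction should be near 1 − exp(−rλ), or 28% if r turns out to be 2. The share of hits with one crystal, −(1 − H)ln(1 − H)/H, would slip from 92% to 85%. Yet indexable frames would climb from 14% to about 23% of those collected, so I would need about 130,000 frames instead of 220,000.

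The evidence for this effect is thin and the formula is rough, so I will update it with a short cold pilot. Frames divided by pulse rate then gives time, and time multiplied by flow gives the volume to load.

If indexing dips, I will look for overlapping lattices and try multi-lattice indexing before diluting, because single-crystal yield rises until about 63% hits. Indexing far below my estimate would suggest false hits or damage. I will also check the background. A diffuse 4.6 Å band means fluid chains, though not necessarily cubic phase, while sharp wide-angle rings mean crystalline lipid or ice. Finally, I will compare merging statistics using equal pattern counts.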